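Can a method miss exactly what it was built to find? Capture-SELEX seeks RNA switches by anchoring candidates to a complementary strand, then releasing them with a ligand. An excellent switch that tucks away its anchoring sequence never attaches properly, and is lost in the wash.

The original nCounter human microRNA panel should count abundant microRNAs easily. It can nevertheless miss miR-124 in neurons dominated by it, for reasons still unknown. In both cases, what emerges depends on how well each sequence is recovered, and neither importance nor abundance guarantees a signal.

Exercise.

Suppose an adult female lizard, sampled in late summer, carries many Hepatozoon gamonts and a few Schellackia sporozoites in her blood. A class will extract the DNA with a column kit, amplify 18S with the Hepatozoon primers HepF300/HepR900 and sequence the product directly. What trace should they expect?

Solution. The blood is the mixed pool, and amplification is the step that chooses among its members. Hepatozoon, like miR-124, could be plentiful yet unreported, and the class would then diagnose a single infection.

Analogy cannot pick the winner, but these primers are known to favour eimeriorinids such as Schellackia, even sparse ones. A clean Schellackia trace is therefore quite likely, although the strength of the preference is unmeasured. The class should score it as "Schellackia present, Hepatozoon undetermined", then use hemogregarine-specific HEMO primers or melt-curve qPCR, or find gamonts on a smear, to reveal the other infection.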